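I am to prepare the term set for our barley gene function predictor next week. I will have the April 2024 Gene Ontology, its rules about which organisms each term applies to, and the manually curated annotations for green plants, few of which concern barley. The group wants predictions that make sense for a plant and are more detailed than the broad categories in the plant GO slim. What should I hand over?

The natural first move is to delete every term barred from green plants and all its descendants. In this release, though, that takes curated plant knowledge with it. Epidermal cell fate specification, used for Arabidopsis root genes, goes out with epidermis development. Following "regulates" links also removes regulation of vasculature development, used for a rice gene.

So my main job comes before any deletion. I will make two lists of doomed terms, one following "regulates" links and one ignoring them, and intersect each with the curated annotations. I will use all green plants, because barley's few records could easily miss a conflict. I don't know how large the overlap will be, and its size determines my route.

A list with no overlap could be pruned directly, but I already expect the root term on both. If only a few terms turn up, I will read their sources. Where a plant term fits, I will move the annotation. Where the biology is sound as labeled, I will keep the term as an exception. Unsupported annotations will go, and then I will prune the rest.

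If many valid annotations turn up, I will build upward by pooling curated plant terms with plant-only terms and adding every ancestor. That keeps roughly a quarter of the ontology, and I have no grounds to call it better than pruning with exceptions. It lets in animal ancestors such as circulatory system development and leaves out valid unannotated terms such as seed dehydration. I would look for both errors, then try hiding the animal ancestors and adding omissions manually.

For predictions outside my set, I can retain detail by substituting the most specific allowed ancestor along each upward path. I will label those substitutes as hypotheses, since their correctness is unproven. I will start with the two intersections and hand over the set once the matches are resolved.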